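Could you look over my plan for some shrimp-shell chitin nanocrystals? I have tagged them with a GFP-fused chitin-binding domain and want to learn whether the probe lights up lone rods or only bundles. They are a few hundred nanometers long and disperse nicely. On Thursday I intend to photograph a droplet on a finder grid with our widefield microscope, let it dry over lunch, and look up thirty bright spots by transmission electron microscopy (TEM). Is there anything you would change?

I would anchor the rods in gelatin before the first photograph. As your droplet evaporates, it can sweep lone rods into bundles, leaving you unable to tell which object glowed. Drying first would cost much of the GFP signal.

Combine labeled rods at 0.002 mg/mL with an equal mass of 2% gelatin, giving 1%. Hold this at 45 °C for 15 minutes and cool it to room temperature. Put 5 µL on a Formvar/carbon finder grid, wait 2 minutes, and blot. Photograph spots in the openings right away, noting landmarks. Once the grid is dry, take it to TEM unwashed and unstained.

This keeps cellulose nanocrystals dispersed, fluorescent and in position without hiding them from the electron beam. Support is slim even for cellulose, so validate it for chitin. Check that your probe tolerates the warming, that a gelatin-only grid is dark, and that neighboring rods keep their arrangement between microscopes. Only then score spots as rods or bundles. Measure sizes on a separate, negatively stained grid without gelatin.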